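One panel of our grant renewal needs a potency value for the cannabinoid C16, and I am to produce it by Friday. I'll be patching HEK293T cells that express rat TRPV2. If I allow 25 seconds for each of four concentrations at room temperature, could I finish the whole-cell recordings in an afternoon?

That schedule would catch currents partway up. With rat TRPV2 in HEK293T cells, heating beforehand greatly amplifies C16 responses, but at 25 °C they are still developing minutes later.

So I'll heat each cell once to about 60 °C without drug, then record at 42 °C, changing coverslips between cells. I'll wait for a plateau at 10, 30, 60 and 100 µM, subtract the warm baseline and fit the Hill equation. Provided the curve bends toward a maximum, the panel will show an apparent half-maximal concentration for preheated channels at 42 °C. I'll reserve two days.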